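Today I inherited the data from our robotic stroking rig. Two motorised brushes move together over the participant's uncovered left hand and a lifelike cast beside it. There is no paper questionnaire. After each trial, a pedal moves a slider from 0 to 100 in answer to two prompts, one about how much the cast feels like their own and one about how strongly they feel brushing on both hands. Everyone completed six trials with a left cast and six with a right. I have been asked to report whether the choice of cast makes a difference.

I could collapse the two sliders into one number, but that assumes both respond to the swap. The real hand is visible and the brushes stay synchronous, so people may feel both sets of strokes just as vividly with the mismatched cast while owning it less. Motors and pedals do not alter that. If touch stays level, averaging halves the ownership gap and brings in the touch slider's noise.

So ownership gets its own test. I will average each person's six ownership responses per cast, then subtract right from left, since left is the matching side here. A one-sample t-test on those differences answers the question, with people as the units.

I will build the touch differences likewise and keep them secondary. If I want to say the sliders behave differently, I must test ownership difference minus touch difference against zero.

I should not blame the rig if touch stays high with the right cast. Nor should I assume it will, as the evidence is slight. Calling it unchanged would take an equivalence test.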